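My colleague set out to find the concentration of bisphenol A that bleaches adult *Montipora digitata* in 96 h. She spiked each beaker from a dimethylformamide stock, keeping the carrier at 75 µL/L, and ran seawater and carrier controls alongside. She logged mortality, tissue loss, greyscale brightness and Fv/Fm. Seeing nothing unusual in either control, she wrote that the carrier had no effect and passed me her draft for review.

These data come from counting damage, photographing colour and measuring algal fluorescence, so they miss polyp behaviour. Dimethylformamide can trigger ejection of digestive filaments below the accepted 100 µL/L while leaving all four endpoints unchanged. Her claim therefore goes too far.

I recommend repeating without carrier. She should stir excess solid in seawater in glass for 48 h at test temperature, settle it for an hour, then dilute and analyse the central 80%. Otherwise, she should use at most about 6 µL/L and score ejection microscopically in both controls, since no dose is proven safe.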